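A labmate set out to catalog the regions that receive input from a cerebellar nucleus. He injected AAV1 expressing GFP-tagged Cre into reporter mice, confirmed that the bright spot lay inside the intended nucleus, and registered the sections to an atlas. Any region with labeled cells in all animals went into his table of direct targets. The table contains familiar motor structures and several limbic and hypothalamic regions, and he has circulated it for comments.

The tract leaving his injection site, the superior cerebellar peduncle, runs straight through the parabrachial nucleus. Fluid favors white matter, so virus may infect neurons there while the visible spot stays confined. Those neurons then label their own limbic and hypothalamic targets. The reporter responds fully to minimal Cre, and every animal shares the anatomy, so neither bright labeling nor agreement between mice validates his table.

The priority is to trace the peduncle rostrally and inspect all of the ipsilateral parabrachial nucleus, out to its external lateral portion. Nearby cerebellar, vestibular, and cochlear nuclei also need inspection. Because cerebellar axons contact parabrachial cells, reporter expression there is ambiguous. He should photograph their GFP under the same conditions as the injection core and ventrolateral thalamus. Cells resembling the bright core were probably infected directly, while dim nuclei resembling the thalamus are compatible with transsynaptic spread.

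Next he should look downstream for reuniens somata, heavy ipsilateral central and basomedial amygdala fibers, and perhaps suprachiasmatic somata. Marked parabrachial infection or strong labeling of its pathways disqualifies an animal. Slight infection is hard to avoid, so he should log it and compare it with each surprising entry.

He can then rebuild the table against classical tracing. For the lateral nucleus, most labeling should lie in known targets such as the contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus. Regions with parabrachial input but no established input from his nucleus should read "unresolved, possible leakage" pending retrograde or other independent confirmation. Isolated cortical or striatal cells could be two synapses away, and the area postrema could have taken up circulating virus.

Replacement animals should receive small, dorsally placed injections, at some cost in completeness. The route is inferred from sparse observations, and nobody has validated a volume limit or rejection threshold. Doubtful entries may therefore still prove real.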